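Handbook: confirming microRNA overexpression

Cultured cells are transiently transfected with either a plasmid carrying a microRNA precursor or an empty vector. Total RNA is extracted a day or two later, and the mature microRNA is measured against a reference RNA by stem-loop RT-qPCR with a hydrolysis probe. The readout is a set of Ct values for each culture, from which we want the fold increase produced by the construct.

Most people first run a no-RT control and accept the result if it is blank. However, these assays also detect DNA encoding the precursor, and most of that signal needs reverse transcription, so the control misses it.

1. Digest total RNA, because plasmid survives both TRIzol and column purification. Combine 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor and water to 20 µL.
2. Prepare a matched mock without DNase, so that only digestion differs. Incubate both at 37°C for one hour.
3. Add EDTA to 5 mM to protect the RNA, inactivate at 75°C for 10 minutes, and chill.
4. Remeasure, dilute to 2 ng/µL and use 5 µL per 15 µL reverse transcription. Inputs above about 20 ng can distort normalization to U6.
5. Take ΔCt as target Ct minus reference Ct. Inflation is approximately 2^(ΔCt treated − ΔCt mock). Check every assay, since few have been characterized.
6. Process plasmid alone, with and without DNase, to confirm that digestion works. Report overexpression from treated RNA.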